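**Drug testing with split-gene strains**

A population grown under a burden fills with members that have escaped it. In dividing T cells carrying an HIV reporter, those expressing viral genes probably fall behind those with silent copies. Late DNA counts then reflect persistence as well as integration, and can conceal an inhibitor's effect.

Likewise, when a yeast editing plasmid contains the same promoter twice, large colonies tend to be poorly edited. Recombination probably deletes the taxing machinery while leaving the marker. In each case, the cells that prosper misrepresent the starting material.

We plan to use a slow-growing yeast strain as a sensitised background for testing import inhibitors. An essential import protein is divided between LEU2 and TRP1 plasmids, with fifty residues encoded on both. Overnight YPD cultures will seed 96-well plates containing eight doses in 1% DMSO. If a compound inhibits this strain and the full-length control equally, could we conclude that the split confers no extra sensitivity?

We could not, because the weakness being tested is also something that growth selects against. The shared segment resembles the repeated promoter, and probably lets cells reassemble the gene. Like the silent T cells, they would be overrepresented by the time of reading. The two dose curves would converge, and a useful compound might be dropped.

Viability offers no protection: intact protein can return after one night without selection. Requiring both markers can keep it undetectable, but the editing plasmid warns that markers may survive recombination, so a blot is also needed.

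1. Use synthetic glucose medium lacking leucine and tryptophan for maintenance plates, precultures and assay wells.
2. Grow a control carrying both markers in the same medium.
3. Immunoblot the inoculum and pooled replicate wells for both fragments.
4. Reject split-strain cultures containing full-length protein before comparing curves.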